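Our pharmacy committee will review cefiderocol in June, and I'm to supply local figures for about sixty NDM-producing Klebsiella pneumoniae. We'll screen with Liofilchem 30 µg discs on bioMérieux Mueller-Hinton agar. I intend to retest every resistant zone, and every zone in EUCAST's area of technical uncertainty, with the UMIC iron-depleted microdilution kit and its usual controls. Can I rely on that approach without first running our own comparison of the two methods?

Yes. Your plan already avoids trusting small zones, which is what you would need a local comparison to justify. With your materials, expect roughly three quarters of isolates below the uncertain range to test susceptible by the kit, so retesting only borderline zones would miss many. Clearly susceptible zones agree with microdilution and can stand. The kit could read low, so name it in your report. Add the clearly disc-susceptible isolates to those with minimum inhibitory concentrations of ≤2 mg/L, subject to current EUCAST breakpoints, divide by all isolates tested, and present that figure.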